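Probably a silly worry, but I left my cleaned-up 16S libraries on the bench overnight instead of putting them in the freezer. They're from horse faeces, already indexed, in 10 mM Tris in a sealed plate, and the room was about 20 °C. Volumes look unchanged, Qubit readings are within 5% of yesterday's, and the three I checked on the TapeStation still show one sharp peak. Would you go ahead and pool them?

Yes, go ahead and pool them. Purified double-stranded DNA in Tris is stable for a night at 20 °C, and your checks show no sign of evaporation or degradation. A 5% difference is ordinary Qubit variation, so there's no need to repeat the cleanup or run the rest on the TapeStation.

Spin the plate down before peeling the seal so that condensation doesn't carry between wells, then mix gently. Use today's readings to calculate molarity: nM equals the concentration in ng/µl multiplied by one million, divided by 660 times the library length in base pairs. Use the full length including adapters. For a typical V3 to V4 library of about 630 bp, 10 ng/µl is roughly 24 nM.

I'd normalise each library to 4 nM in 10 mM Tris, pH 8.5, or to whatever your facility requests, and combine 5 µl of each in a low-bind tube. Since the amplicons are all about the same length, pooling equal masses directly works just as well and saves a plate. Just dilute the strongest ones first so that you aren't pipetting less than 2 µl. Include your blanks at a typical sample volume even if they read too low to quantify.

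Measure the finished pool by Qubit and run it once on the TapeStation. If there's a small adapter dimer peak, a 0.8× bead cleanup of the pool should remove it, after which you'll need to requantify. Library qPCR is worth adding if your facility uses it to set loading. Amplicons have low base diversity, so allow for PhiX, commonly 10 to 20% on a MiSeq, following the facility's advice for other instruments.

Reseal the leftover libraries and store them at -20 °C, so you can repool any that come back short of reads.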